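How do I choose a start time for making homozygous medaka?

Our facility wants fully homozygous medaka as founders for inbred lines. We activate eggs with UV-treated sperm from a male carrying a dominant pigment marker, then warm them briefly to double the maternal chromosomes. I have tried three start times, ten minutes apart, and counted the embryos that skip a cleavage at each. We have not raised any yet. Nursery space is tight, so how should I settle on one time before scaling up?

Most people would first pick the time that gives the most skipped cleavages. That count tracks doubling, but it cannot tell you whether the embryos tolerated the heat. In zebrafish, expect about two thirds of even cleanly stalled embryos to be abnormal or dead a day later.

Their health depends on the stage heated. Tolerance is best in a gap of roughly two minutes between pronuclear fusion and first prophase, about 18 minutes after fertilization at 28 °C. Ten-minute spacing could easily miss such a gap. The evidence is limited and comes only from zebrafish, so test that stage in medaka without assuming that the minutes or heat dose transfer.

1. Synchronize eggs by in vitro fertilization and hold them at one constant temperature.
2. Fix unheated eggs every two minutes through the first mitosis. Stain DNA, α-tubulin and γ-tubulin to find when the pronuclear stage ends and prophase begins.
3. Heat sibling groups at two-minute intervals around that point, and include your three existing times. This step matters most. Use several clutches, keep the dose constant, and transfer eggs in mesh-bottomed tubes so that heating starts and stops sharply.
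4. Keep embryos lagging one division behind controls, whether they stalled at one cell or two. Discard any with irregular cleavage or acellular patches.
5. Score morphology once the body axis has formed, and score swim bladders after hatching.
6. Record every denominator. Yield per treated egg is the fraction stalling cleanly, times the fraction of those looking normal, times the fraction of those inflating swim bladders.
7. Compare chromosome spreads with those of ordinary diploid medaka, and confirm that the father's pigment marker is absent.

Adopt the time that repeatedly gives the most healthy, confirmed diploids per egg. Since you need breeders, follow them to adulthood too, because an early advantage may not last.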